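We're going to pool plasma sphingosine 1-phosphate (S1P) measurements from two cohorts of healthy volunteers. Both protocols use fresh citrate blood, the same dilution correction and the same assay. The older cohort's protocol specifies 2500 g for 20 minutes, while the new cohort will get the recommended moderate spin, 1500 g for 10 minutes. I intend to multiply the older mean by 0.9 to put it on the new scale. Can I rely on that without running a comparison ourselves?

No. The 0.9 is only a guess, and it could move your mean in the wrong direction. In healthy citrate samples, a long, hard spin reads slightly higher than a moderate one that clears most platelets. However, results differ between labs, and if your 1500 g spin leaves many platelets, it could give the higher reading.

1. Divide fresh blood from several volunteers between the two protocols. Spin immediately and take off the plasma at once.
2. Count platelets and measure S1P in both preparations, using the same dilution correction.
3. If the moderate spin leaves many platelets, re-spin the separated plasma at 15,000 g for 10 minutes before freezing. This removes nearly all of them, but its effect on S1P is unsettled, so repeat the comparison.
4. Using pairs from your final protocol, calculate factor = exp(mean(ln(new/old))).

Fix that protocol for the whole new cohort. Then multiply the older mean by your measured factor before pooling, whether the factor is below, at or above 1.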